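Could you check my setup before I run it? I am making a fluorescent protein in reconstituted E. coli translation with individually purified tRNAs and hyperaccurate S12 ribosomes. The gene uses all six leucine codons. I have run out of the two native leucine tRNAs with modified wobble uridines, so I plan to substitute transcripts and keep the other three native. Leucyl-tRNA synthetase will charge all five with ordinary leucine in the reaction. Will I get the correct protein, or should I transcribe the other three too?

Keep your three native tRNAs. Mixed sets cause trouble when synonymous codons are assigned different amino acids. A native tRNA can then take a weaker transcript's codon and insert the wrong residue, even on hyperaccurate ribosomes, so an all-transcript set is cleaner for that work.

All five of your tRNAs carry ordinary leucine, however, so the protein is identical whichever one wins a leucine codon. Fold the two transcripts, add them at your normal concentrations and translate as planned. Then check the yield and intact mass as you would for any batch.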